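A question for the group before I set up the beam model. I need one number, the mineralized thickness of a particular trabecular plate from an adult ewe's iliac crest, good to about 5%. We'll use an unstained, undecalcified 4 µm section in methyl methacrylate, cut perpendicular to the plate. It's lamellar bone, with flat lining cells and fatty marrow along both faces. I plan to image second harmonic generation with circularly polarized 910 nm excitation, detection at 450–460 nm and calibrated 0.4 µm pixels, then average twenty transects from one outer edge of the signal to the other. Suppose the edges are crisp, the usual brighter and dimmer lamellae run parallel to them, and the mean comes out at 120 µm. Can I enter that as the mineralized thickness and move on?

We should start with what produces the signal. Second harmonic generation comes from fibrillar collagen whether or not it is mineralized, so our transects measure the width of the collagenous plate, including any osteoid. Our tolerance is 5% of 120 µm, or 6 µm. An active osteoid seam is typically around 5 to 15 µm thick, so even one could matter.

Do we have reason to expect one here? Forming surfaces carry plump osteoblasts, whereas both of these faces have flat lining cells against fatty marrow, which is the appearance of resting bone. Such surfaces typically retain an unmineralized layer of a micrometre or less. Allowing a full micrometre on each face, we would overestimate by under 2%.

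Next we can ask whether the signal ends where the bone does. Fibrous tissue against the plate could widen it, but fatty marrow contributes very little. A dim outer lamella could narrow it, but circular polarization removes the preference for fibril direction within the section plane. Fibrils tilted out of that plane still look dimmer, which explains the banding, yet we can see those lamellae and the outer edges are crisp, so we have no sign of a missing layer.

That leaves geometry and sampling. An oblique cut would inflate the width, but ours is perpendicular, and even an assumed 10 degree error would add only about 1.5%. A 4 µm section leaves little room for edge smearing, and misplacing each edge by one calibrated pixel costs at most 0.8 µm. Twenty transects average over local unevenness, and since we want this particular plate, variation among trabeculae does not enter.

These small errors fit within our tolerance, so we can be confident in the measurement. Yes, enter 120 µm as the mineralized thickness and go on to the beam model.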